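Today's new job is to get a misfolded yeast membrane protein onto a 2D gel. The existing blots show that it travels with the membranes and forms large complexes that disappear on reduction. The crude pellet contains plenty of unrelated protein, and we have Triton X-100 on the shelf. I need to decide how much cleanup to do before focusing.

A cleaner pellet is useless if I cannot dissolve it. Triton can make membrane-anchored, disulfide-linked aggregates grow and resist focusing buffer, so I would lose them during clarification. I will rinse only with detergent-free buffer, then go straight into 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. This may not hold for every protein, so after spinning I will boil the residue in reducing SDS and blot equal shares of residue and extract to see where mine went.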